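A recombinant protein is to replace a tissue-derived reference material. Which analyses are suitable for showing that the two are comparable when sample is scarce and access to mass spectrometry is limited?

The most economical approach combines electrophoresis, a quantitative binding comparison and a functional assay with one outsourced mass spectrometry submission. Run both materials side by side in the same buffer, and set acceptance limits beforehand from the reference's repeatability. I'd work in this order:

1. Establish concentration by microvolume A280, or amino acid analysis if available, because errors here look like potency differences. If the reference contains carrier protein, rely on its assigned value and target-specific assays.
2. Compare size, purity and disulfide-linked forms by reduced and unreduced SDS-PAGE. Silver staining needs about 50 to 100 ng per lane, and immunoblotting supports identity with less.
3. Run full dilution curves in an inhibition ELISA, ideally with a polyclonal and a conformation-sensitive monoclonal. Parallel curves, similar midpoints and complete inhibition in both directions support matching epitopes, usually for a few micrograms.
4. Measure activity or receptor binding in three independent runs. A relative potency confidence interval within 80 to 125% is a common starting criterion, adjusted to the intended use.
5. Spend the mass spectrometry on intact mass, usually 1 to 5 µg each, to reveal processing and modifications. Peptide mapping is better for large or heavily glycosylated proteins.
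6. If material remains, check aggregation by analytical size exclusion (about 5 to 20 µg) and folding by circular dichroism (about 30 to 50 µg, recoverable). NanoDSF compares thermal stability with less.

Without mass spectrometry, isoelectric focusing and a PNGase F gel shift reveal many charge and glycosylation differences. Such differences can be acceptable if they don't affect the intended use.

Optimize on the recombinant protein first, but confirm blot conditions on a little reference, both reduced and unreduced, since a monoclonal can occasionally miss the natural protein under conditions that suit the recombinant. Archive some reference at -80 °C. With only a few micrograms, prioritize the first four steps. For an assay calibrator, also confirm that about twenty real samples give equivalent results against both materials in each method it will serve.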